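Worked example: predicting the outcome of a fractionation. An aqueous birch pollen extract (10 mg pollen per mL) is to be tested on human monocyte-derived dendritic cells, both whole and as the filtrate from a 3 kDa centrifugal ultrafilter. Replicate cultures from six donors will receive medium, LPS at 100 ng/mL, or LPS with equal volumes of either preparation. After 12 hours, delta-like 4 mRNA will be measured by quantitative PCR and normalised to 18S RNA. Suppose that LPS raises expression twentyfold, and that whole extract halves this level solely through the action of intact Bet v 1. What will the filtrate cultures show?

I need to work out where the active protein ends up. Bet v 1 is a folded protein of about 17 kDa, nearly six times the membrane's nominal cutoff, so it should stay in the retentate while water and small solutes pass.

Cutoffs aren't perfectly sharp, so could enough leak through to matter? With a sound 3 kDa membrane, I would roughly expect passage of a percent or so at most for a protein this size. Because equal volumes are added, the filtrate cultures would receive a correspondingly tiny share of the original dose. For that to reproduce the suppression, the whole extract would have to be far above saturation, by something like a hundredfold, or the membrane would have to be damaged. Nothing here suggests either. Small fragments of Bet v 1 could pass, but the effect is stated to require the intact protein.

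I also think of the small pollen molecules that do enter the filtrate, some of which can influence dendritic cells. Here, though, the halving is due solely to Bet v 1, so I have no basis for giving them a suppressive effect of their own. The LPS is added to the cultures separately, so filtration doesn't reduce the stimulus.

I expect the filtrate cultures to look like those given LPS alone, with delta-like 4 mRNA about twentyfold above medium, compared with about tenfold for LPS plus whole extract. The suppressive activity will have stayed above the filter.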